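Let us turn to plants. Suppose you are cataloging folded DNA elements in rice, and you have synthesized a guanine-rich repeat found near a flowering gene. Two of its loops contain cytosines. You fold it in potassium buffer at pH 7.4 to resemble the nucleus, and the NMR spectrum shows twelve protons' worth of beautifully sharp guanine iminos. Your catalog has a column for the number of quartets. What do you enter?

Before you write three, remember that sharp peaks say nothing about absent ones. Paired cytosines resting on a quartet can shuttle between protonation states and smear away all four of its iminos. Cold may not stop them. So leave the DNA folded and step the pH from 7.4 down to 4.5, taking several spectra below 6. Where the signal is fullest, convert one conformer's Hoogsteen imino area into protons and divide by four. Not every fold hides a layer, and some refold in acid, so trust that count only if the aromatic fingerprint and conformer ratios persist.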